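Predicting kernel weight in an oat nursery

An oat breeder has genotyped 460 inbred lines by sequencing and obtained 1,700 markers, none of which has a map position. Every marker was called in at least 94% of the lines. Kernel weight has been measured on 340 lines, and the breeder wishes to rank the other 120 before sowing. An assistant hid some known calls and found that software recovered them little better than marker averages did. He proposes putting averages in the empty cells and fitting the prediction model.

The first thing to establish is how much of the matrix must be filled. When many markers lack half or more of their calls, averages pull every line toward the population center and blur the relationships on which prediction depends. Random forest imputation can then improve trait prediction even though it recovers hidden calls badly, so the choice has to be made by cross-validating the trait.

Here, no marker lacks more than 6% of its calls. Means are generally adequate up to about 20% missing per marker, because the observed calls already describe the relationships well. The assistant's proposal is sound, and the analysis follows the ordinary course.

1. Code each genotype as 0, 1 or 2 copies of one allele, and remove markers that do not vary.
2. Average the observed calls at each marker over all 460 lines. Put that value, unrounded, in its empty cells.
3. Subtract each marker's mean from its column to obtain the centered matrix Z.
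4. Using the 340 measured lines, fit the ridge regression y = μ + Zu + e. Here y is kernel weight adjusted for field design, μ is the intercept, u contains the marker effects and e is the residual. Estimate the amount of shrinkage by restricted maximum likelihood.
5. Assess the model by dividing those lines into five folds and predicting each fold from the other four. Repeat with fresh divisions, and average the correlation between predicted and observed weights. If the nursery contains distinct subpopulations, also calculate it within each, since group differences can inflate the pooled figure.
6. Refit on all measured lines, calculate μ + Zu for the 120 candidates, and rank them.

With so few cells to fill, a more elaborate imputer would cost computing time and offer little prospect of a better ranking.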